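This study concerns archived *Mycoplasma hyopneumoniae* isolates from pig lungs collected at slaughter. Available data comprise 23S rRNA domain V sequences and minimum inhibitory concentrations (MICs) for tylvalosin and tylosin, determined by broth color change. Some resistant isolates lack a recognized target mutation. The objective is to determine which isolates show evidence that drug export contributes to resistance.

**Inhibitor dose.** Paired MICs will be measured with and without reserpine, provisionally at 5 µg/mL. The 20 µg/mL used for other mycoplasmas impairs growth in this species and could produce false positives by retarding acid formation. The lower dose can reveal reductions of several hundredfold without affecting growth, but its tolerability beyond one lineage is unestablished.

**Qualification.** Antibiotic-free cultures at about 10⁶ CFU/mL will receive 0, 5, 10 or 20 µg/mL with matched DMSO. The highest concentration turning simultaneously with the control will be adopted, with lower doses examined if none qualifies. Susceptible and representative resistant isolates must also yield overlapping colony count curves, sampled every 24 hours to 96 hours.

**Exclusions.** Any isolate whose reserpine-only well lags behind its solvent-only well will be retested at a lower dose before analysis.

**Outcome.** Efflux will be considered supported when MIC without reserpine divided by MIC with reserpine reproducibly reaches four. Results will be stratified by genotype, since target mutants may shift little. Smaller ratios will not exclude efflux, and no transporter will be assigned.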